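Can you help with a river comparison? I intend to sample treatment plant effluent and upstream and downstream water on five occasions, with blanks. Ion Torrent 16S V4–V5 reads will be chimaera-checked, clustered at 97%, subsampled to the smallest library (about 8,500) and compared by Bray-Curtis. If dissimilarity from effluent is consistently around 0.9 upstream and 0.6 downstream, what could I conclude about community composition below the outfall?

If I imagine this comparison proving wrong despite clean blanks, I first look at the subsampling, since blanks cannot tell me what discarding reads has lost. At 8,500 reads, a taxon at 1% gives about 85 reads and one at 0.1% gives about eight, while many rarer taxa disappear. That matters for total richness, but Bray-Curtis is driven mostly by abundant taxa. Sampling noise might put two draws from one diverse community roughly 0.1 to 0.2 apart, and it adds much less to communities that are already very different. With equal depth throughout, I can't plausibly get a consistent gap of 0.3 from it.

Next I wonder whether effluent reads could have leaked into the downstream libraries. A fall from 0.9 to 0.6 means that shared relative abundance rises from about 10% to 40%. Barcode misassignment is typically around a percent or less and should affect upstream samples too, so it is far too small.

The likelier way to go wrong is in what I claim the DNA represents. Cells discharged minutes earlier, alive or dead, count just like established river residents. Simple mixing could produce the whole shift, particularly if the effluent carries more bacteria per litre than the river. A sampling point inside the plume would also show a stronger shift than the fully mixed channel. These possibilities limit the interpretation, but the sampled water would still have changed in composition.

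I would conclude that the bacterial community in the water at the downstream site is consistently more like the effluent than the upstream community is, while remaining substantially different from the effluent. Provided no other input enters between the sites, the discharge is the likeliest cause. I would not read the figures as a fraction of effluent by volume, or as evidence of colonisation, loss of native taxa or ecological harm.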